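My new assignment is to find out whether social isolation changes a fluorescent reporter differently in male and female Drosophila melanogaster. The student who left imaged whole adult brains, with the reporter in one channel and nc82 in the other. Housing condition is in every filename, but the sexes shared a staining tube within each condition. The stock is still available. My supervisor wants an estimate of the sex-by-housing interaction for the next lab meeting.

The interaction will only be as good as my sex labels. Judging by antennal lobe glomeruli such as DA1 could leave roughly one brain in seven mislabelled. With balanced sexes and symmetric errors at rate e, a sex difference shrinks by the factor 1 − 2e, so I would lose nearly a third of the effect.

The protocerebrum can take that error close to zero, since its male-enlarged regions are about 40% bigger and show in unregistered slices. I'll look first at the ring encircling the mushroom body peduncle, the arch running above the central complex and the lateral junction joining them. Next comes the pars intercerebralis region on the dorsal midline, with DA1 as corroboration only.

I need known-sex brains from this stock, some for learning at equivalent depths and others for a blind test covering both housing conditions. The evidence for visual scoring comes from one laboratory, so that test matters. Then I'll score nc82 alone with filenames hidden, freeze the labels, and fit reporter intensity against sex, housing and their interaction.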